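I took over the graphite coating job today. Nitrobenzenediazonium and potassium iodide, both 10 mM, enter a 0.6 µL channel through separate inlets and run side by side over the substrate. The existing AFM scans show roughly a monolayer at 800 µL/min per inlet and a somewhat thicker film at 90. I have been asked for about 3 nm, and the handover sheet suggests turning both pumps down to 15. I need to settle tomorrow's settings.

Dividing volume by total flow, I get 0.2 seconds of residence at 90 and 1.2 seconds at 15. That extra time lets iodine accumulate, and iodine traps aryl radicals, so I could end up back at a monolayer. The evidence for this reversal comes from one geometry, so I will locate my own peak by trying 45, 90 and 180 for equal times and measuring at the same position. Then I will hold the best flow and run longer, allowing a couple of hours. If substrates are short, I will stay at 90.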